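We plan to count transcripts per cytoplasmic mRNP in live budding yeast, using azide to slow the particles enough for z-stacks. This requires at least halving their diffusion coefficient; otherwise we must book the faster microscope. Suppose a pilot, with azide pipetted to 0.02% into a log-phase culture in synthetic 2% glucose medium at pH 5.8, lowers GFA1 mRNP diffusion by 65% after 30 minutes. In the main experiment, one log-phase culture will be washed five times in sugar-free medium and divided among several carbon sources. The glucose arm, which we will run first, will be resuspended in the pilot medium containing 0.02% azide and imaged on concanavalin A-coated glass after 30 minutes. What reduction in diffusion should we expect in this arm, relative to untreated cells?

The pilot added azide to a culture that had already been growing in its medium, whereas the main experiment puts washed cells into fresh medium. The nominal dose, sugar and timing match, so the question is whether the cells receive the same treatment.

Particle diffusion responds to the physical state of the cytoplasm, including its acidity and crowding, and does not directly report respiratory inhibition. Yeast in 2% glucose can make ATP by fermentation, so blocking respiration alone is an unconvincing explanation for a 65% slowdown. Azide also enters as uncharged hydrazoic acid and releases protons inside, acidifying the cytoplasm and burdening the proton pump. That action depends strongly on external pH.

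I take pH 5.8 to describe the medium as prepared. Ordinary synthetic medium is weakly buffered, and a log-phase culture can pull it down to around 4. With a pKa near 4.7, azide is about 7% protonated at pH 5.8 and over 80% protonated at pH 4. The pilot cells may therefore have seen roughly ten times more of the permeant form than the washed cells will. Thirty minutes with inhibited cells is unlikely to acidify fresh medium comparably.

The five sugar-free washes could slow particles through starvation and imitate an azide effect, but returning glucose should largely reverse that within half an hour. Azide might delay the recovery, though I would not rely on it. Concanavalin A holds the cell wall and should scarcely affect cytoplasmic motion. Running the glucose arm first limits starvation but does not restore the acidity of the spent medium.

I expect a reduction of roughly 20%, short of the required halving, and would book the faster microscope. The one check I would make is to measure the pH of a culture grown to the pilot's density, because a reading still near 5.8 would remove my main reason for discounting the 65%. I am moderately confident that this arm will miss the threshold, and considerably less sure of the exact percentage.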